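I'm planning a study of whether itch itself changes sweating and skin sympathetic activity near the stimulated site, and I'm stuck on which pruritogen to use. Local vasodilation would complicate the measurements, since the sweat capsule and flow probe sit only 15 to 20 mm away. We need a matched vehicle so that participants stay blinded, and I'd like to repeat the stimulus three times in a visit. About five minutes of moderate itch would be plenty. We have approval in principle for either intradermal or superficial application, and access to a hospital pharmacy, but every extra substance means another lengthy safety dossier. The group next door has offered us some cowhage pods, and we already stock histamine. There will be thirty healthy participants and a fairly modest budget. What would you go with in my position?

I'd take the cowhage, applied as spicules. They give several minutes of moderate itch with little flare, and autoclaved spicules provide a matched control from the same material. Histamine's flare would probably reach your probes. So could the flare from injected cowhage extract, which seems to reach deeper, flare-producing C-fibres that spicules miss.

- Rub 40 to 45 spicules into about 1 cm² for 45 seconds, and remove them with tape after recording.
- Use three fresh spots equidistant from the probes, 20 to 30 minutes apart, and randomise the order of active and control applications.
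- Pilot the batch in a few people, since potency varies, checking that probe flow shows no flare and that the control doesn't itch.

If the pods prove unreliable, intradermal β-alanine (about 90 µg in 10 µl) against vehicle is cheap and precisely dosed, with little flare. However, it itches less, and needle pain itself provokes sympathetic responses. Low-dose BAM8-22 (50 µl at 0.04 mg/ml) is another injectable option, usually with only local redness.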